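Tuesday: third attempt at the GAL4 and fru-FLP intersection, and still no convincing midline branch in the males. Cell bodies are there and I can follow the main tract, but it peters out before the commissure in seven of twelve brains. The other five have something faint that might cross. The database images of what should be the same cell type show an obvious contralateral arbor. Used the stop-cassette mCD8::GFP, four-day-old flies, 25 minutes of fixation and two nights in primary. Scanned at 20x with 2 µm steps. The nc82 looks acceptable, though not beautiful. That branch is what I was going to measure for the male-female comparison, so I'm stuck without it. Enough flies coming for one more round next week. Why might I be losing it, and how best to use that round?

My best bet is that the branch is there and I'm failing to detect it. A tract that fades out, plus five possible crossings, suggests a thin, weakly labeled process, and 20x with 2 µm steps could easily lose it.

1. I'll test imaging first, since it costs no flies. I'll rescan the five maybes and two negatives with a 40x or 63x oil objective, 0.5 µm steps and roughly 0.15 µm pixels, letting the cell bodies saturate. If I can follow the branch through single sections, that's the fix.

2. Weak labeling comes next, since mCD8::GFP fills fine processes poorly. A stop-cassette myr::GFP or smGFP would be better, but a new cross won't be ready next week. For now, I'll age the flies to seven to ten days to build up reporter, matching the sexes.

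3. Penetration may contribute, especially if nc82 also dims centrally. The 25-minute fix is fine, but I'll use fresh paraformaldehyde, 0.5% Triton, three nights in anti-GFP (chicken, 1:1000) and two in secondary. I'll take care not to tear the midline, and mount with spacers, with the commissure side nearest the coverslip.

4. The intersection may label a different subtype. A bright tract that ends abruptly at high resolution would suggest this, while crossings only in brains with more labeled cells would suggest incomplete FLP excision. I'll count somata in all twelve, and check the sex, driver and reporter behind the database images, including whether they're mirrored composites.

5. The fru-FLP knock-in is hypomorphic, so it could reduce a FruM-dependent branch, though I don't know that it affects this one. I'll check that my males' other fru allele is wild type. If better staining and imaging fail, I'll try a recombinase outside the locus, such as Otd-nls:FLPo, identifying the cells by their tract and FruM staining.

I'll rescan this week, then put most of the round into the improved protocol, aiming for 15 brains per sex processed together and scored blind. A few males with the GAL4 driving plain GFP, if available, would show whether the driver labels the crossing with fru intact.

If the branch is still marginal, I can't score its absence in females as a difference. I'll compare cell counts and ipsilateral arbor volume instead, and set up the stronger reporter cross today as insurance.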